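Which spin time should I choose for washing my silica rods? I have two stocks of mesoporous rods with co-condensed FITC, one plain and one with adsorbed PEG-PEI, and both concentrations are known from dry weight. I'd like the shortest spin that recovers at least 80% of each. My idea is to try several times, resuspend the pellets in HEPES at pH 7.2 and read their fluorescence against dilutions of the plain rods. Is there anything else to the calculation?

Yes, the coated pellets need to be read against dilutions of the coated stock. PEG-PEI adsorption cuts the fluorescence of such rods roughly 5- to 20-fold in that buffer, although their positive charge might suggest the reverse. On the plain curve, perfect recovery would look like about 5 to 20%, and you would keep lengthening a spin that already works.

To see your own difference, excite both stocks at 488 nm at 1 mg/ml in 25 mM HEPES, pH 7.2, and compare emission peaks.

For recovery, reserve some of each unspun stock and dilute it serially in the resuspension buffer. Bring these standards, aliquots of the resuspended pellets and buffer blanks to 1 M NaOH by adding 50 µl of 10 M NaOH per 450 µl. After rocking overnight, measure them all at 490 nm excitation and 520 nm emission.

Concentration is (signal − blank)/slope, using the line for that stock. Percentage recovery is 100 × concentration × resuspension volume/starting mass. For each type of rod, choose the shortest spin that reaches 80% on its own curve.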